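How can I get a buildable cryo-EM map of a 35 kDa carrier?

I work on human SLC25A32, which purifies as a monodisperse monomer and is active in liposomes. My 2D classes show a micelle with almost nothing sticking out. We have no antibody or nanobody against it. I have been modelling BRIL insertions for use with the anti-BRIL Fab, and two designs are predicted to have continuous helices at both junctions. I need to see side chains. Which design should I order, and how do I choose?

I would first borrow an epitope. BRIL junctions can bend even when predicted to be helical, so aligning on the Fab blurs your carrier. A nanobody gripping a short loop can hold more rigidly.

Uncoupling protein 1 shares your fold and has a published nanobody against its loop between helices 4 and 5. Check that your equivalent loop is similar in length, poorly conserved and tolerant of mutation. Superpose the structures and swap in the whole epitope segment, about 20 residues. Cross over where the backbones agree, keep the helical register and add no linkers. Also copy nearby donor residues that support the loop or touch the nanobody.

Next, give the nanobody the Fab-contacting framework residues of TC-Nb4, sparing its antigen contacts, so that it binds the universal Fab, NabFab. Add the elbow-stiffening anti-Fab nanobody and confirm that all four proteins coelute.

Evidence for this is limited to one carrier, so compare expression and transport with wild type and judge pilot maps by your own helices. Don't interpret the graft as native, and keep BRIL as a fallback.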